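A clump of nuclei, attached to the dish but no longer green, can mark where a fluorescent reporter virus has fused and killed cells. Scoring by glow calls these cells uninfected, so the most advanced infections go unrecorded.

Blood analysers can stumble too. Some recognise neutrophils by an enzyme that the cells release during isolation, and file the depleted ones as monocytes. In both cases, what happens to a cell erases the label used to count it.

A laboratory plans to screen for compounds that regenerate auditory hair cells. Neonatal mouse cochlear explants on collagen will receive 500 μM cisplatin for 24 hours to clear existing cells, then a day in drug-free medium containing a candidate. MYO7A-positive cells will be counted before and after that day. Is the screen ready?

Here too, one label must report on injured cells, and any that lose it will seem to have vanished. Cisplatin stands in for the virus and MYO7A for the glow. Unlike the dead cells in the dish, however, these can brighten again, which would pass for regeneration.

The screen needs changing. This exposure leaves nearly all hair cells in place with barely detectable MYO7A, probably by inhibiting protein synthesis, and staining returns almost fully after 24 hours without drug. Try about 100 μM to produce real loss, and include a washout without any candidate. At both time points, count every phalloidin-stained bundle above an intact nucleus, however faint its MYO7A.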